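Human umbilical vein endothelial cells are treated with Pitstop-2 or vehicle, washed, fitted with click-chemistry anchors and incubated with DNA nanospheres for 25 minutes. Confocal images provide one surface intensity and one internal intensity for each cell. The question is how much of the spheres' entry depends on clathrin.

A sphere first binds from the medium and then enters. Thus:

rate of change of surface amount = attachment − detachment − entry.

Reducing entry alone would raise the surface amount. However, pretreatment can also reduce attachment, even with covalent anchors, so plan for both signals to fall. Evidence for this is limited, and binding at 4 °C provides a local check.

Let B be the background-subtracted surface signal per cell, and f(B) the internal signal of vehicle cells at that B. Write the treated internal signal as e × f(B treated), where e approximates the remaining entry efficiency. Dividing by the vehicle value gives:

I = e × f(B treated) / f(B vehicle).

Reading I as e therefore charges any lost binding to clathrin.

If f were proportional to B, then e would equal I/S, where S = B treated / B vehicle. Proportionality is unsafe, so measure f by titrating spheres on vehicle cells, then calculate:

e ≈ treated internal signal / f(B treated).

A value clearly below one supports impaired entry. Check with another attachment chemistry and unanchored spheres before assigning a pathway.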